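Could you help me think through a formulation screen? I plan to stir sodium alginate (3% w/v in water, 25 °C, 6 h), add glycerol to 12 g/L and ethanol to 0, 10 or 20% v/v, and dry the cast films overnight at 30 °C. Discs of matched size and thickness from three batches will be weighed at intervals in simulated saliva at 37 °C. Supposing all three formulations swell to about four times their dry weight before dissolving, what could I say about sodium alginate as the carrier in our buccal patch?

Sodium alginate that has not been crosslinked takes up water, forms a gel and then disperses, so swelling followed by dissolution is the expected behaviour. Four times the dry weight corresponds to a net gain of about 300%. Most of the ethanol evaporates during drying, so similar results at all three levels would make sense.

Glycerol makes up roughly 29% of the solids and will leach out while the discs are being weighed, which makes the weight gain somewhat understate water uptake. However, every formulation has the same amount, and losing it cannot create apparent swelling, so the comparison holds. Matched discs from three batches are a reasonable basis for this screen.

You could say that glycerol-plasticised sodium alginate forms a swellable, dissolving matrix in simulated saliva, and that up to 20% ethanol in the casting mixture makes little difference to how far it swells. Report the times to peak weight and dissolution too. That makes it a reasonable candidate carrier for an erodible buccal patch, ready for mucoadhesion and drug release testing.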